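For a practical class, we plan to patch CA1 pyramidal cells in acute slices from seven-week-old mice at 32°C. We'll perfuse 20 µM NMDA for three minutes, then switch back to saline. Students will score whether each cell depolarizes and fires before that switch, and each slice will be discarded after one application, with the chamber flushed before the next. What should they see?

Best answer: This resembles a risky design, in which slow rinsing is trusted to end a self-reinforcing response. Leftover drug can then keep a cell excited well past the intended exposure. In slices of this age, some neurons never repolarize after plain washout, probably because NMDA lingers while depolarization relieves magnesium block. That is why hour-long plasticity recordings benefit from an immediate chase with the antagonist APV.

To distort a result, though, the failure has to precede a measurement. Your students finish scoring before washout begins, and no slice is reused. Some cells may well fail to recover, but that cannot change what was already recorded.

Expect strong depolarization with firing once NMDA reaches the cells. Record a baseline, apply it for three minutes, score every cell, and rinse with ordinary saline as planned.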